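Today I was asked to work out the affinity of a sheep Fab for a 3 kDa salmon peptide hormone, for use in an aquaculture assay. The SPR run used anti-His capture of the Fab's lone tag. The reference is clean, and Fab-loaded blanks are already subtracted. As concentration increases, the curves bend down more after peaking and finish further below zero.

I must split the fit, ending association before the bend and freeing the dissociation baseline. Hormone binding seems to dislodge heavy Fab, which hormone-free blanks cannot reveal, so global fitting would probably inflate kd.

I will fit the rises to R = Req × (1 − exp(−kobs × t)), taking ka from the slope of kobs versus molar concentration. The decays get R = A × exp(−kd × t) + offset, with negative offsets permitted. KD is kd/ka.

The fix is unproven, so if shifting windows moves my answer, I will request biotin capture.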